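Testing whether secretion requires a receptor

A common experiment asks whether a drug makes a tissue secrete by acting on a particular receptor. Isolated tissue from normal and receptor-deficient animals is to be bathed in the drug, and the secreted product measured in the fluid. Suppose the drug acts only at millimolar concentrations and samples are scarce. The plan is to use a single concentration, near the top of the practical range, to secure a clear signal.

A concentrated drug may evoke secretion without the receptor, concealing its absence. Lidocaine does this in mouse sciatic nerve. At 10 mM, release of the neuropeptide CGRP falls by roughly ninety percent without either TRPA1 or TRPV1, and disappears without both. At 30 mM, a route independent of both channels releases the peptide, while normal nerves release less than at the lower dose. Whatever lies behind that decline, the genotypes now look alike, which is reason enough to use 10 mM for that preparation.

Other drugs and tissues need their own calibration. Expose separate normal and deficient samples to several concentrations and to vehicle, keeping pH, temperature and duration constant. Subtract each sample's baseline secretion and plot both genotypes against concentration. Be suspicious where the normal curve turns downward or the deficient tissue responds. Then select the concentration that separates the genotypes best, relative to their scatter.

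With scarce material, spend the first samples on this series, and commit the rest to the concentration that it selects.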